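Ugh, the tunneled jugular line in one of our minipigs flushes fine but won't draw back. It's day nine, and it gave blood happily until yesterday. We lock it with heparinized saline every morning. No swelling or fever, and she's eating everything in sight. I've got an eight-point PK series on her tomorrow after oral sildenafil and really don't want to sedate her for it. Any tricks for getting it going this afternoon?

That sounds like a fibrin sleeve or small tip clot acting as a flap, or else the tip is against the vein wall. Check for kinks and a change in external length, and replace the connector. Use food to get her head up, down and to each side, flush with 10 mL of saline in short pulses, then draw gently with a 2 or 3 mL syringe. If one posture works, it's probably positional, so use that tomorrow.

Otherwise, ask your vet for alteplase at 1 mg/mL and instill enough to fill the lumen, up to 2 mL. Try aspirating at 30 minutes and two hours. If needed, repeat and leave that dose overnight. Once it draws, discard 3 mL, flush and relock under positive pressure. Pain, resistance or swelling on flushing means stopping and imaging the line, as does failure of both doses.

Test it an hour before dosing, and don't give the sildenafil until you have reliable access. Flush after every sample.

If it's still stuck late this afternoon, the safest way to keep tomorrow's slot is brief isoflurane anesthesia today to place a line in the other jugular, or a long catheter through an ear vein. If anesthesia that close would compromise the PK, postpone a couple of days.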